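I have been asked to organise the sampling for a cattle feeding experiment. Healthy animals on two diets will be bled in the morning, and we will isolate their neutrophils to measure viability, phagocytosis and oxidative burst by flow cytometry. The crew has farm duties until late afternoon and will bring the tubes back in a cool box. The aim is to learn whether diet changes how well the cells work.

The blood will have to leave before the crew does. Neutrophils enter apoptosis within hours, even at 4°C, and neither acid citrate dextrose nor EDTA holds them for a working day. I should expect roughly a fifth to be dying or dead by six hours and a third or more by twelve, with weaker oxidative burst as well.

I will therefore book a driver and start isolation within three hours of the first bleed. Subtracting packing, travel, handover and a margin from those three hours gives my bleeding window. Animals that do not fit go into another batch. I will alternate diets at the chute and log each tube's delay.

For viability, I need the annexin V and propidium iodide double-negative fraction of all marker-positive neutrophils, excluding only debris by scatter. Dye exclusion would pass early apoptotic cells as alive.

Three hours is a working limit with modest evidence behind it. I will rehearse with paired tubes, one processed immediately and one at my longest delay, and count how many preparations reach 80% viability.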